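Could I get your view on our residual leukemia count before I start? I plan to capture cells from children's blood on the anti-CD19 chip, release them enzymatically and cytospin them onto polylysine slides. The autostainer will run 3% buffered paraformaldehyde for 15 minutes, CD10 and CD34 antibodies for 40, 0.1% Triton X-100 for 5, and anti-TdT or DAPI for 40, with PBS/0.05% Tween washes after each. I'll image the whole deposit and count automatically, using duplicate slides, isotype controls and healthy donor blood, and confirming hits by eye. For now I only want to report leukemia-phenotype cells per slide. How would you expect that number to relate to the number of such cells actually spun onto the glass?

I'd expect your count to be close to the number spun onto the glass, perhaps slightly below it.

My first thought is whether all those washes could strip cells off. For that to matter, the cells would have to be loosely attached, but cytospinning flattens them against charged polylysine, and your first step fixes them before any antibody or detergent arrives. Five minutes of 0.1% Triton and a few rounds of 0.05% Tween are mild treatment for such a preparation. An occasional cell may go, but I wouldn't expect enough to change your reading.

Then, will you recognize the ones that are there? The order is right, with CD10 and CD34 stained before permeabilization and nuclear TdT afterwards. Imaging the whole deposit avoids field sampling error, the isotypes and healthy blood establish background, and checking by eye removes debris. Any capture, release or cytospin funnel losses happen before the glass, so they don't enter this comparison.

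I'd go ahead and report leukemia-phenotype cells per slide, giving both duplicate counts.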